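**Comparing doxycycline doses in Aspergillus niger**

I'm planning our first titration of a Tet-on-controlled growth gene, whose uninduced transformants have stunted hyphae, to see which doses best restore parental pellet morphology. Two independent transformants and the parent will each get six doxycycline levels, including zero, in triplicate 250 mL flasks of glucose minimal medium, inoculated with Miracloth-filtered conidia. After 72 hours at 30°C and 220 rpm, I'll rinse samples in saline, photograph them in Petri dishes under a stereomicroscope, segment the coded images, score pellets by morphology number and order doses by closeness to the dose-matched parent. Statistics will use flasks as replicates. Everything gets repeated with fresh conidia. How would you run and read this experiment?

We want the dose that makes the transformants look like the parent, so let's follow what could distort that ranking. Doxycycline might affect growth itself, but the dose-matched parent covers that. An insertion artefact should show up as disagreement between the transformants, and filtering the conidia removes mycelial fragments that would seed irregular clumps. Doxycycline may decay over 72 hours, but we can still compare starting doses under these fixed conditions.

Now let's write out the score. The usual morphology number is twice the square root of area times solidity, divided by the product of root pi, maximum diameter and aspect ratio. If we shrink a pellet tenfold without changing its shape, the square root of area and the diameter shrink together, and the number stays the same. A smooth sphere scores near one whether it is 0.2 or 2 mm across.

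So we need diameter too, but can we trust the score even for shape? For a roughly elliptical pellet, it reduces to about (solidity/aspect ratio)^1.5, so equal proportional falls in the two cancel. Partial rescue could plausibly do that. Uniformly stunted hyphae may leave a smooth outline, while normal hyphae returning in patches would roughen it just as the pellet becomes rounder. The score could then stay flat through real recovery, and solidity alone would suggest deterioration.

We don't know that these strains will behave that way, but the same images can tell us. I would run the cultures as planned and rank doses on separate gaps from the dose-matched parent in diameter, aspect ratio and the percentage of fungal area in pellets. We should count solidity only after inspecting pellet edges to see whether a fall means healthy outgrowth, damage or faulty segmentation.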